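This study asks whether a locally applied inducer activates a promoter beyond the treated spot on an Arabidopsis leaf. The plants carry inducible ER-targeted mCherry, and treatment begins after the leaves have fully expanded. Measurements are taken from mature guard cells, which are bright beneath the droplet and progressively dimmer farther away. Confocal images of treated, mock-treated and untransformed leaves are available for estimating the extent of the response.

Mature guard cells lack functional plasmodesmata, and these matured before induction. In connected plant cells, free mCherry from an ER-targeted construct can spread and mimic weak expression, showing as nuclear and cytoplasmic signal in dim neighbors. That route is closed here, so we will treat guard cell fluorescence as locally produced.

We will measure mean intensity per guard cell pair, subtract the untransformed background and plot the result against distance from the droplet. For each leaf, we will report how far the signal exceeds the mock-treated range, using plants as replicates.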